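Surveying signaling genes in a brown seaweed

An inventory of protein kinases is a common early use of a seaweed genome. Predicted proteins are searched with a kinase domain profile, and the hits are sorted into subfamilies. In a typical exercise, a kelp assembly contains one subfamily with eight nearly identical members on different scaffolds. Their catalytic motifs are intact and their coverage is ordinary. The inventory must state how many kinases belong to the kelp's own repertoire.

A domain match identifies a protein's family but says little about the DNA carrying it. Eight kinases could be one gene in a large endogenous virus present eight times. Neither introns nor ordinary coverage would exclude this, so examine the surrounding unit before accepting eight paralogs.

Begin with known viral and repeat sequences, and compare the eight neighborhoods with one another. If they match beyond the kinase, extend a consensus from genomic BLASTN hits until it ends on both sides, aiming for three loci at every position. Retain host-looking stretches, and expect a length of up to hundreds of kilobases. Use sensitive profile searches to seek viral polymerase and structural genes.

Now count the unit by dividing its total nonoverlapping matched length in the assembly by the consensus length. Eight complete insertions should also leave about sixteen host junctions. Verify which kinases fall inside viral copies and list these separately, marking uncertain fragments as unresolved.

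Evidence for such inflation is still narrow. Kinases in ordinary kelp sequence remain candidates for host duplication or allelism.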